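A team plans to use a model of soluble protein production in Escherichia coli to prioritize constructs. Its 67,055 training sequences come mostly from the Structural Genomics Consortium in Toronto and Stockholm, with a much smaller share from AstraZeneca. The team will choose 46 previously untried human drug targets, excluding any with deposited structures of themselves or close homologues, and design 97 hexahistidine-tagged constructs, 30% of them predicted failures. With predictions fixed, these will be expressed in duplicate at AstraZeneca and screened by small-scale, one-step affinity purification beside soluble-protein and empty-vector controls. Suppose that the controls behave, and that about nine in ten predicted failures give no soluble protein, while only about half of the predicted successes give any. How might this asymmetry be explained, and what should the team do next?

I'll turn the proportions into rough counts first. Of 29 predicted failures, about 3 give protein, and of 68 predicted successes, about 34 do. That is 37 soluble constructs out of 97, or 38%. The model therefore keeps over nine in ten of the soluble constructs, but rejects only about 26 of the 60 failures.

Why would it be so lenient? One defect, such as an exposed hydrophobic segment or a boundary cutting through a domain, can be enough for failure and is often visible in the sequence. Success needs everything to go right, including folding, cofactors and binding partners, which are harder to predict.

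I also wonder how well the training set represents these targets. Excluding proteins with solved structures or solved close homologues removes many that behave well in E. coli. A lower underlying success rate makes negative predictions more reliable and positive ones less so, even if the ranking remains good. That could readily account for much of the asymmetry, although I would need the scores on familiar targets to say how much.

Could AstraZeneca's training data give the model a home advantage? To matter, laboratory habits would have to explain much of the gap between 10% and 50% success. That seems unlikely when the company supplied a small share of the data, the targets are untried and the predictions were fixed beforehand. Shared protocols also suit the intended use if production will happen there.

I read this as a useful filter that is optimistic about difficult new targets. The team should deprioritize predicted failures, budget for about half of the favoured constructs working, and try several per target, remembering that their outcomes will be correlated. They should then add these results to the training data, recalibrate the scores and check them on a fresh batch. Targets that keep failing should move to solubility fusions, partner co-expression or eukaryotic cells.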